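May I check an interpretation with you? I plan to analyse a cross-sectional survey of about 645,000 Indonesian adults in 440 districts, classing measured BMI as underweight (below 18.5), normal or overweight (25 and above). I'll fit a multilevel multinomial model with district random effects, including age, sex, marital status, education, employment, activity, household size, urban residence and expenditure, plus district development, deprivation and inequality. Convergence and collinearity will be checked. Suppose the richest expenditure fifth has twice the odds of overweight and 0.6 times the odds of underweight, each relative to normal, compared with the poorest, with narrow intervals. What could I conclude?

Both estimates use normal weight as the reference, so I'd read them together. Among people alike on your other covariates, and allowing for district, the richest have twice the odds of being overweight rather than normal, and 40% lower odds of being underweight rather than normal. Those point the same way, towards higher BMI with higher expenditure.

I do wonder whether cutting BMI into three classes could mislead, since it treats 25 and 35 alike while separating 24.9 from 25.1. For that to change your conclusion, the grouping would have to conceal the pattern you care about or create a false one. Lost information mainly costs precision, and with 645,000 people and narrow intervals you have plenty. The thresholds are standard, fixed in advance and applied to measured BMI in every expenditure group. A lower Asian cutoff of 23 would change the size of the odds ratios, but is very unlikely to reverse a contrast this strong. And your question concerns the two ends of the distribution, which these categories keep separate. I'm comfortable with them.

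For the wording, these are odds relative to normal weight, so twice the odds doesn't mean twice the prevalence. Predicted percentages for each fifth from your model will make the size easy to grasp. As this is a single survey, the estimates describe who is underweight or overweight, rather than what would happen if someone's spending rose.

So you can conclude that the two forms of malnutrition are socially patterned in opposite directions among Indonesian adults. After adjustment for the measured individual and district characteristics, overweight is associated with affluence and underweight with poverty, with odds ratios of 2.0 and 0.6 respectively for the richest fifth against the poorest.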